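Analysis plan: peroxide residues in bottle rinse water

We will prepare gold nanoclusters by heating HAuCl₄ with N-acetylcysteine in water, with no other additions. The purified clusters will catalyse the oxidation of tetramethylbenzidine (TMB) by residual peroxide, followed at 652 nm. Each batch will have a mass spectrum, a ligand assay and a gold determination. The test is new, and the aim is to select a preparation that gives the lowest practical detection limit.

Synthesis pH will be screened before any preparation is adopted, because it changes thiol ionisation and gold speciation. With glutathione as the ligand, clusters grown at pH 10 oxidise TMB roughly 30 times faster than those grown at the unadjusted pH of about 2, despite similar mass and ligand content. With N-acetylcysteine, a comparable loss is only a risk, but our routine characterisation could not rule it out.

We will allow a day or two for three small batches. One will be left unadjusted, and the others will be brought to pH 6 and pH 10 with NaOH before heating. Heating and purification will otherwise be identical.

All batches will be diluted to the same measured gold concentration and assayed in the same acidic buffer, with matched TMB and peroxide. This prevents differences in recovery or assay pH from passing as differences in activity. The outcome will be the initial slope of absorbance at 652 nm, less that of a cluster-free blank.

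We will adopt an adjusted synthesis if it is several times faster. Otherwise, we will keep the original preparation.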